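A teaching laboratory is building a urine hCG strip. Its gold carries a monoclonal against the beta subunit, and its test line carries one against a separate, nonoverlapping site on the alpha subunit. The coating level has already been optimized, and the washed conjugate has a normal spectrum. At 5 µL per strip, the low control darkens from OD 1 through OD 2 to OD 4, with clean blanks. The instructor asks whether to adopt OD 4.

Start from what makes a line: antigen must both carry gold and be caught. Roughly,

signal ∝ antigen × labeled fraction × probability of capture.

Detector supply raises the labeled fraction, and is nominally

antibody per strip = loading (µg/mL at OD 1) × OD × volume (mL).

If detector and capture antibodies share an epitope, raising loading or OD may also lower capture probability by covering sites in transit. The product can then fall, even with washed gold and multivalent antigen. Such assays need 0.5–2 times the minimum stabilizing loading crossed with OD 0.5–8, at fixed volume with blanks. Experience varies between labs, from optima near OD 0.5 to background limits at OD 4–6, so each needs checking.

Here, however, the antibodies bind nonoverlapping sites. Filling the beta site leaves the alpha site available, so that competition drops out. Signal should rise toward a plateau as labeling increases, consistent with the darkening control. Loading, which can affect any pair, is already settled.

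The ordinary reading is right. Adopt OD 4, and confirm it with replicate low controls and negative urines.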